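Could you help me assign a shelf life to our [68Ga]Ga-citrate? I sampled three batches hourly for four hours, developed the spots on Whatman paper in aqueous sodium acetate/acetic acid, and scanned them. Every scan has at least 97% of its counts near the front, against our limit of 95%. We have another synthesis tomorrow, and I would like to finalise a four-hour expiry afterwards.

Those scans cannot yet support an expiry. On paper in aqueous acetate, free gallium can split between Rf 0.2 and 0.95, where it hides beneath the product and inflates purity. Laboratories differ on this, so check by running generator eluate alone.

Tomorrow, repeat the time course on iTLC-SG in acetate buffer, confirming that eluate stays near Rf 0.1 and product reaches about 0.9. Calculate purity as 100 × product counts / total counts. Check colloid at the origin of a second iTLC-SG strip developed in acid-citrate-dextrose. Base the expiry on repeated batches tested this way.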